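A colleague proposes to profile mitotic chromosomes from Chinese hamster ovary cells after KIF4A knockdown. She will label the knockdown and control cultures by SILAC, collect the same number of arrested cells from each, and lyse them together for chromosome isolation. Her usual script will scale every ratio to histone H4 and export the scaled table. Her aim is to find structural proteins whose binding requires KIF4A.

The plan needs a checkpoint ahead of the script. Scaling sets H4 to one by definition, which would conceal any shared shift in the core histones. Such a shift occurs in SMC2-depleted chicken DT40 cells, where joint isolation gives an apparent histone deficit approaching half, and H4 scaling alone fails to yield interpretable ratios. It is not established whether KIF4A knockdown in hamster cells does the same, so she should export and read the unscaled histone values.

A common shift would call for a new preparation. She should choose a knockdown time that leaves at least 80% mitotic cells, isolate each culture's chromosomes separately and identically, and combine equal DNA as measured by PicoGreen. Once the histones prove comparable, the script can divide each knockdown/control ratio by that of H4. If they still differ, she should recheck the DNA assay and consider a real change first. Small effects would need to recur in independent pools.

The recommendation is to approve one pilot, and to retain joint lysis only if its unscaled histones balance.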